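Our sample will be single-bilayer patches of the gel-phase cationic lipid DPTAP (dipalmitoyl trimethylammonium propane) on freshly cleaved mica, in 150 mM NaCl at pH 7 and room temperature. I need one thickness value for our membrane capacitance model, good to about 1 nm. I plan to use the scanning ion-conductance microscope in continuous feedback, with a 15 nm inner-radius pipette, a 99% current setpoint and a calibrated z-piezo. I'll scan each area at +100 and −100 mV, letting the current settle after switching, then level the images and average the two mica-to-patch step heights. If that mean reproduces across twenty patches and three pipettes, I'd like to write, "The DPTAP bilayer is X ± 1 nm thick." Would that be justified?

Step height equals thickness when the pipette holds the same gap over both surfaces. That works well when the current depends only on geometry, but you are stepping from negative mica onto strongly positive lipid.

At 150 mM the Debye length is about 0.8 nm, against a gap of roughly the pipette radius, so the double layers don't overlap and contact is unlikely. However, their counterions still carry current and alter the salt concentration at the tip. Your setpoint magnifies this: if the current is down 1% at a gap of 15 nm, its slope is only about 0.07% per nanometre. A charge-induced change of 0.1% could therefore use up your whole tolerance.

Settling removes transients, and averaging the polarities cancels the error that reverses with bias. What about the part that doesn't reverse? Surface conduction adds current at either polarity, and 100 mV is four times the thermal voltage, so the concentration changes need not be equal and opposite. An effective charge of 30 mC/m² supplies about as many counterions as there are ions in a 1 nm layer of your solution, and DPTAP's nominal charge is roughly ten times that. Chloride binding will reduce it, but nothing guarantees that the lipid and mica contributions will match. A residual of a nanometre or more is plausible, and twenty patches and three similar pipettes would all share it.

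Even a perfect step would include the headgroups and any water beneath them. If your model needs the insulating hydrocarbon thickness, that difference could itself exceed 1 nm.

So reproducibility alone would not justify the sentence. Report your mean as an apparent SICM step height, and take the thickness from low-force AFM in the same solution, correcting it to the hydrocarbon core if that is what your model uses.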